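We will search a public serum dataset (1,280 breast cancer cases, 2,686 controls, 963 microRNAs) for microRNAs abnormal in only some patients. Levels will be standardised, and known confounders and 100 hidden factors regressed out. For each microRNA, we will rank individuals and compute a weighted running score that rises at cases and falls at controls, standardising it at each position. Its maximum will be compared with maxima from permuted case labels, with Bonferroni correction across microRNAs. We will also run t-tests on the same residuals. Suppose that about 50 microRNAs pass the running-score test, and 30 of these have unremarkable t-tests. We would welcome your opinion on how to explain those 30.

Choosing the best cutoff for each microRNA could inflate significance, but the permuted labels go through the same maximisation, so the null distribution already includes that advantage. Provided the permutations resolve the Bonferroni threshold of about 0.00005, there is at most about a 5% chance of any false positive under that null. Thirty is far beyond this, and the regression limits the broad batch structure that could undermine label shuffling.

The two tests also respond to different things. As a rough illustration, 25 cases lying three standard deviations above the rest would move the case mean by only 0.06 standard deviations, giving a t statistic near 1.7. Yet they would crowd a tail where only about four controls are expected, which the running score readily detects. Plotting the ranked residuals will show the direction of each change and which patients carry it.

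The 30 are best explained as microRNAs that are abnormally high or low in a minority of cases, with too little effect on the overall mean for a t-test to detect.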